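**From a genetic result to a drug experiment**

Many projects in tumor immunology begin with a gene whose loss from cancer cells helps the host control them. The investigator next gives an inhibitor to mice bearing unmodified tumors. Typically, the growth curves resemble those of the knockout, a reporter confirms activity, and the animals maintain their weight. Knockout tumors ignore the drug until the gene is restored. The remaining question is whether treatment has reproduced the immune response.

None of these observations answers that question, because a circulating drug also acts on the immune system. Ago2 loss can triple tumor leukocytes and depend on lymphocytes, yet acriflavine can achieve equal growth control without T or B cells while halving leukocytes. This pattern comes from one model, and reports conflict, so test each new pairing directly.

Begin by listing the drug's other activities, especially those harmful to dividing cells. Then run both interventions, with their controls, in normal and Rag2-deficient mice. Compute R = mean intervention volume / mean control volume, and test the intervention-by-host interaction using log volumes. A benefit that needs adaptive immunity gives an R near 1 in deficient mice, whereas an independent one stays low.

Count CD45+ cells and subsets per milligram at about five days and afterward. When they fall, look for wider losses in blood, spleen and treated knockout tumors.

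The drug is a valid stand-in only when immune dependence and infiltration direction both match. Otherwise, argue mechanism from genetics and try another compound before adding checkpoint blockade.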